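Two days after a sulfonamide is spotted onto a lawn of E. coli mutants, the cleared circle can be empty. Resistant cells are there, but grow so slowly under the drug that the plate should be kept for a week.

A sulfide test for typing Campylobacter from cattle also misleads when read early. Slow producers are negative on day three and often positive on day five. In each case, apparent failures include successes that have not yet surfaced.

Exercise.

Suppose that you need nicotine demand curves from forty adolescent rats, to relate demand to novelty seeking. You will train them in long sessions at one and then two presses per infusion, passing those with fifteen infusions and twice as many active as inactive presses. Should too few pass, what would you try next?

Solution. The screen judges everyone once and early, so it selects for speed along with ability. Its rejects are the empty circle, and may conceal usable animals. Replacing them would cost rats and confine the correlation to quick discriminators.

Unlike the bacteria, these rats get a changed task as well as time. Some with substantial intake discriminate during escalation, probably because indiscriminate pressing stops paying.

Sort the rejects by the criterion they missed. Define substantial intake from concurrent saline rats, as the upper 95% confidence limit of their mean infusions, instead of fifteen. Escalate rats above it that lack only discrimination. Those reaching 2:1 in a prespecified window are late acquirers, whose curves belong in the analysis. Do not reapply the intake threshold, since consumption falls with price.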